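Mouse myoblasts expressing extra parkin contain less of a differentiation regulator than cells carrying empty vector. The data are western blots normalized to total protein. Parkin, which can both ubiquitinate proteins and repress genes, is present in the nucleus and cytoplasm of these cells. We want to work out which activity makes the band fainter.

Fuse a nuclear export signal (NES) to the N terminus of intact parkin, and compare it with wild type (WT) and empty vector (EV).

The reason follows from how a band arises. At steady state, protein abundance is P = sm/k, where m is mRNA abundance, s is the translation rate per message, and k is the decay constant. Repression lowers m, while degradation raises k. Mutating the catalytic cysteine is supposed to reset only k, but it can reset m too. Even a purely transcriptional effect could then vanish and be credited to degradation.

Export should instead reset m while sparing cytoplasmic degradation. Dividing the remaining drop by the original drop gives R = (EV − NES)/(EV − WT). A value near zero supports repression, and a value near or above one means a cytoplasmic mechanism suffices.

Each premise needs checking, since the approach is little tested. Match expression, verify nuclear depletion, and confirm that the fusion no longer lowers the mRNA. Degradation inside the nucleus would also be lost on export, so measure half-life as well.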